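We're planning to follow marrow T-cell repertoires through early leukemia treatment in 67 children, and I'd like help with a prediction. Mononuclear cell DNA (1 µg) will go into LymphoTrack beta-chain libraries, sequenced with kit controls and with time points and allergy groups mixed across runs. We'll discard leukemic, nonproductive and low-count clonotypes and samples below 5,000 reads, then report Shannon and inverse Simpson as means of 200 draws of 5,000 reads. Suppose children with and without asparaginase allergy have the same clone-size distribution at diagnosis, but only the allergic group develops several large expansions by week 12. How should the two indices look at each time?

My first thought is whether unequal sequencing depth could create a group difference, since deeper libraries reveal more rare clonotypes. Here every sample is scored at 5,000 reads, and groups and time points are mixed across runs. A fixed low-count filter can trim shallow libraries a little more, but that mainly affects the rare tail and has no evident reason to favor either group. It should be small beside several large expansions.

I also wonder how many T cells those reads represent. One microgram is roughly 150,000 cells, and if T cells make up a few percent of blast-filled diagnostic marrow, that leaves only several thousand templates. This could lower measured diversity at diagnosis, especially Shannon, and so affect the apparent change over time. It would take a substantial, systematic difference in T-cell content between allergy groups to distort their comparison, and nothing given suggests one.

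To size up the expected effect, I'll imagine a repertoire equivalent to 1,000 equally abundant clones. Shannon is about 6.9 in natural-log units, and inverse Simpson is 1,000. If five clones expand to 5% each, Shannon falls to roughly 6.1, while inverse Simpson drops to roughly 75, because squaring frequencies gives large clones most of the weight. Each expansion would contribute about 250 reads per draw, so subsampling would capture it easily.

So I expect both indices to overlap between groups at diagnosis. At week 12, both should be lower in the allergic group, with a much larger proportional gap in inverse Simpson and a more modest one in Shannon. Treatment and marrow recovery may shift both groups from baseline, so the nonallergic children need not stay flat, but the allergic children should end up below them.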